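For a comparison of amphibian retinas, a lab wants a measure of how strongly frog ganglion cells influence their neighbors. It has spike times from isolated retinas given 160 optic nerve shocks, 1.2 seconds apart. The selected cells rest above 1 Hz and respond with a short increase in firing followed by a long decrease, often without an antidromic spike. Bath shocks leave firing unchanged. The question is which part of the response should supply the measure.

Let D(t) be the firing rate minus its mean over the 320 ms before the shock. A shock can act through gap junctions, contributing G(t), and through other routes, including altered intrinsic excitability, contributing E(t). As a rough additive approximation,

D(t) = G(t) + E(t).

Both terms can require nerve stimulation, and neither requires an antidromic spike in the recorded cell. The existing controls therefore cannot separate them.

A second equation comes from recording the same cells in 100 µM meclofenamic acid. If a fraction f of the coupled contribution remains and E is unchanged,

D_drug(t) = fG(t) + E(t),

so D(t) − D_drug(t) = (1 − f)G(t).

Because the mixture varies with time, evaluate bins edged at 0, 10, 20, 40, 80, 160, 320 and 640 ms, bootstrapping trials with Bonferroni correction.

If the late decrease vanishes, f is probably small, and that decrease is the better measure of feedback. A persisting early increase then points to E.

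Expect this provisionally, since support is sparse and comes from salamander. Some junctions may resist blockade, and E could also include excitatory synapses or efferents.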